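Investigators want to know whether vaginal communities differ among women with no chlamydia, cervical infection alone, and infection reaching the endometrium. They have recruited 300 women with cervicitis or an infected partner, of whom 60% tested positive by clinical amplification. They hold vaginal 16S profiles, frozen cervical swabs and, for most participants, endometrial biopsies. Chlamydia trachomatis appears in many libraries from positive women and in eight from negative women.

Consider the two ways a negative result arises. A woman may be uninfected and correctly classified, with probability (1−p)Sp, where p is prevalence and Sp is specificity. Or she may be infected and missed, with probability p(1−Se), where Se is clinical sensitivity. Se includes failures to collect organisms, which a detection limit ignores. Dismissing reads because the diagnostic has the lower limit overlooks this second route.

Dividing that route by the total gives p(1−Se)/[p(1−Se)+(1−p)Sp]. With near-perfect specificity and sensitivity between 95% and 90%, about 7% to 13% of these negatives would be infected. Eight of 120 is compatible with that. At 5% prevalence, the share would be around half a percent or less, making contamination more plausible.

It follows that these women need replicate chlamydial qPCR on separately extracted cervical and endometrial specimens. Relabel confirmed cases as infected, retaining the old labels for a sensitivity analysis. Where endometrial status remains unresolved, omit them only from the analysis of spread.

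Most should confirm, but that expectation rests on little data. Include blanks and double-negative women, whose positivity should be much lower.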